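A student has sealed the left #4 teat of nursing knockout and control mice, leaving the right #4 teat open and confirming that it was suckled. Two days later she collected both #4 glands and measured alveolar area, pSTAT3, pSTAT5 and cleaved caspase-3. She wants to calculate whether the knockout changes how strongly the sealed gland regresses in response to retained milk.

Begin with which tissue generates the outcome. When the outcome is pup growth, all five pairs contribute, and thoracic #3 must be analyzed alongside #4 because it can involute while #4 markers stay normal. Here the outcome belongs to the sealed #4 gland itself. No unsampled gland enters it, so the existing samples suffice.

For any marker, write the open gland's value as O = b + e, where b is that dam's baseline and e is noise. The sealed gland gives S = b + r + e′, where r is the local response to retained milk. Subtraction removes the shared baseline, leaving D = S − O = r + (e′ − e).

Average the microscope fields within each gland and calculate one D per dam. Estimate the genotype effect as mean D in knockouts minus mean D in controls, with a Welch confidence interval. Stronger regression appears as greater falls in alveolar abundance and pSTAT5, together with greater rises in pSTAT3 and cleaved caspase-3. She can report this as the response of #4 to sealing.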